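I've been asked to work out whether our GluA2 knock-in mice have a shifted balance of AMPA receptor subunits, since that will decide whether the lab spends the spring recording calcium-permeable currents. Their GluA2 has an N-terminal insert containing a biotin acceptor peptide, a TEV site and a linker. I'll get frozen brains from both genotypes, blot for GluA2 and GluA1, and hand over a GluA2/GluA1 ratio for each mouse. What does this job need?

Everything rests on my numerator. Tagged GluA2 gives a smeared doublet with too little signal, whereas the cleaved receptor gives one band matching wild type. I can't say how the tag does that, but untreated lysates could send us chasing a false subunit imbalance.

So I'll lyse without SDS, heating or iodoacetamide, incubate portions from both genotypes with TEV or vehicle, and only then denature. I'll verify digestion and detect the retained part of GluA2. GluA1 is untagged, so its ordinary blot stands. The ratios I hand over will use cleaved GluA2.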